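Dye dripped into a mouse's nose marks resident lung macrophages. During allergen challenge, dendritic cells can briefly acquire it, possibly by eating labelled cells, so checks at the beginning and end overstate its specificity.

In worm embryos, a DNA-unwinding enzyme that assembles but stays inactive can vanish before mitosis, possibly through instability. Inspection then suggests that it never assembled. Each schedule skips a temporary state.

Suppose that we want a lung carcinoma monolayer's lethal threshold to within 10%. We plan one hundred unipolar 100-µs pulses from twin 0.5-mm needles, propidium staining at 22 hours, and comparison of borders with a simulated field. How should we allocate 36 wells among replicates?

Every replicate would share one long unobserved interval, and averaging cannot restore what disappears during it. Here the temporary state is the full-sized lesion, which can contract, probably through detachment and repopulation. Losing a fifth of its radius adds about 25% to the threshold, well beyond our tolerance.

Experience varies between laboratories, so spend twelve wells checking, with three each at 2, 4, 8 and 24 hours. Expect to choose 2–4 hours. Before that, address an independent error: pulses this long can shroud a thin cathode in bubbles, with unpredictable effects on the field. Use and simulate a 1.2-mm cathode, watch for gas, and measure at the thin anode. Divide the remaining wells between two voltages, staining when lesions are largest. The border should move while the threshold stays constant.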